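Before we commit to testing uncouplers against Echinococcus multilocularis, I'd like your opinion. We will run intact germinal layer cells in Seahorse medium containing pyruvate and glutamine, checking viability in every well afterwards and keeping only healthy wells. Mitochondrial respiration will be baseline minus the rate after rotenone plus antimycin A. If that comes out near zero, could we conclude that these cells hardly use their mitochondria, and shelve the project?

Dead cells would be the usual explanation, but you are keeping only viable wells. The weak point is inferring that a process is absent because inhibiting it changes nothing. An idle process and an ineffective inhibitor give the same flat line, and separating them takes a probe that acts in a different way. With only your subtraction, working mitochondria could be scored as inactive, and a worthwhile project abandoned.

That is a real prospect here. These cells, when intact, can be indifferent to both inhibitors, yet FCCP speeds their oxygen use and depolarizes their mitochondria. The finding still needs independent confirmation and has no known cause, but it means that you can't call the residue non-mitochondrial.

Check your inhibitors against vehicle, and on mammalian cells. If the parasite alone is unresponsive, abandon the subtraction. Add 1.5 µM oligomycin and then FCCP, expecting the best response near 0.4–0.5 µM. Express the gain relative to each well's reading just before FCCP, and do likewise for candidates and DMSO. Accept a candidate as a likely uncoupler when it also lowers membrane potential, measured by TMRE staining.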